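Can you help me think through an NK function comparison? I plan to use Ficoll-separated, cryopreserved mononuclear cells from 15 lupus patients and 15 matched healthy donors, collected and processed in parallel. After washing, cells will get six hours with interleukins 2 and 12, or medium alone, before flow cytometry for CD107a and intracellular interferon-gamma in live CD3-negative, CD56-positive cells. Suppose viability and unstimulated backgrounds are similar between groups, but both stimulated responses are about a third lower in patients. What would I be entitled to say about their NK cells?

These are thawed cells, and freezing can blunt NK responses. Both groups undergo it in parallel, however, so a general loss would not separate them. Lupus cells would have to suffer selectively, and similar viability and backgrounds give no hint of that. You also gate on live NK cells, so lower NK numbers in patients would not explain the result.

Provided the difference holds up against donor variation, you can say that the patients' NK cells show about a third less degranulation and interferon-gamma production in response to IL-2 plus IL-12 in cryopreserved mononuclear cultures. That is reduced cytokine responsiveness associated with lupus, with its cause still to be established.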